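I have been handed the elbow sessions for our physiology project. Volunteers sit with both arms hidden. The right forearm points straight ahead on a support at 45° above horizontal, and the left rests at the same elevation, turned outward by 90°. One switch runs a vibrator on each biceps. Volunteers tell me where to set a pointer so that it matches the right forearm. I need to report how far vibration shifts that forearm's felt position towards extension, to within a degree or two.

What matters most is that I compare each vibrated judgement with its own baseline, taken with the muscles in a known state. Spindle output depends on recent contraction and stretch, so every trial must start the same way.

Does the second vibrator call for anything more? It would if the forearms lay parallel in front of the body. In that posture, vibrating the other biceps takes about 2–3° off the illusion, roughly a fifth, even though only one arm is being judged. The brain probably draws on the difference between the signals from aligned arms. But our left forearm is turned outward by 90° at the same elevation, where that influence largely disappears. Any remainder, perhaps half a degree, is below the precision I need. I can use the ordinary subtraction, with no extra conditions or correction.

My steps will be these.

1. I will have each volunteer contract the flexors of both arms at the test angle for three seconds, at 30–50% effort, and then relax.

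2. I will record an unvibrated judgement of the right forearm, in degrees above horizontal.

3. I will vibrate at 70–80 Hz and about 1 mm for 30 seconds, then take a second judgement while vibration continues.

4. I will allow rest until baseline judgements recover. Much of the illusion can linger half a minute after switching off, so I will set the interval from those readings.

5. I will collect at least three trials per person, repeating the contraction each time.

6. I will subtract each vibrated judgement from its baseline, so that positive values mean extension. After averaging within each person, I will report the group mean and its confidence interval.

The write-up will describe both arms' postures and the vibration settings. The rig can stay as it is, and I can start booking volunteers.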